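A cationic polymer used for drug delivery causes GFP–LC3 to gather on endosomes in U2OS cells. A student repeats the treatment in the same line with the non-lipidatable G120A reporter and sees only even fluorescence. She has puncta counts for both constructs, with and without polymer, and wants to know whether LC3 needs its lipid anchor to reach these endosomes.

Puncta arise when tagged LC3 occupies membrane sites that untagged, endogenous LC3 can also reach. Diffuse G120A therefore has two explanations: binding requires lipid, or endogenous lipidated LC3 is recruited first. Such competition is unproven, but eliminating lipidation separates the possibilities.

So express each reporter separately in parental and ATG5-knockout cells, confirming that knockouts lack LC3-II even after chloroquine. For each combination, calculate polymer minus vehicle puncta per cell. If both reporters gain endosomal puncta in knockouts, lipidation is dispensable. If only parental GFP–LC3 responds, and the target endosomes persist in knockouts, a requirement is supported.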